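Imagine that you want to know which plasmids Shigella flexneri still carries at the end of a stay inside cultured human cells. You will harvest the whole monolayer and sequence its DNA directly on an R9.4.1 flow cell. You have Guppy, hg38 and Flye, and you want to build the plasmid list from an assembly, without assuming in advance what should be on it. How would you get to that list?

Perhaps you would take away the human reads, assemble the rest and count the plasmids. Do that and your list will include plasmids the bacterium never had. They are human repeats, assembled from reads that failed to align. Meanwhile, the largest real plasmid will be caught up with the chromosome.

So ask each read for evidence that it came from the bacterium. Shigella has the Dam methyltransferase, and we mammals don't. Run Guppy with its all-context modification model and hold on to the tags. Subtract the reads that align to hg38. Now, and this is the part to write down, keep a remaining read only if it shows 6-methyladenine at a Dam recognition site. One site is enough. Notice that you find the site in the read itself, so you need no bacterial reference.

Put those reads through Flye and you get the real plasmids and the chromosome. The chromosome may arrive in a few pieces, so not every separate contig is a plasmid. Draw up your list from this assembly.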